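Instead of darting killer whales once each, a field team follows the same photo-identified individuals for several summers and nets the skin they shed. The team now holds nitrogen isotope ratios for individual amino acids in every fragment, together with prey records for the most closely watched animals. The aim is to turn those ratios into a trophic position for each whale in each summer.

A hasty glutamic acid calculation would make these predators look like grazers, because its assumed 7.6‰ step is too large.

Proline starts about 3.1‰ above phenylalanine in producers, and each transfer adds roughly 4.5‰. Thus Pro − Phe = 3.1 + 4.5(TP − 1), giving TP = 1 + (Pro − Phe − 3.1)/4.5.

These constants fit datasets unevenly and can misrank species. Verify them against known diets for your species and tissue, then compare only within one population and tissue. For small dietary contrasts, cluster multi-amino-acid profiles, since threonine is unreliable in skin.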